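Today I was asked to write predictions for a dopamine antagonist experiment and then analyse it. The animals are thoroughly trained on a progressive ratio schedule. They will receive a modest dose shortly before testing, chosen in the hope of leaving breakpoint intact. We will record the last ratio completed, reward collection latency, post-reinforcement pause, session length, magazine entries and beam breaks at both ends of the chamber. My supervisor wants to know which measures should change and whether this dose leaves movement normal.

I am tempted to write "no change" beside everything. But that assumes all behaviour is equally sensitive to the drug. These animals have rehearsed responding and collecting rewards thousands of times, and such cued actions may withstand blockade that already reduces their wandering around the box. Even a normal collection latency could miss suppression.

So I need two predictions. Breakpoint and task latencies will probably hold. Beam-break rates will probably fall, perhaps by a quarter or so. I cannot call movement normal on the strength of the first prediction coming true.

Raw counts will not do, since an animal that quits early has less time to cross beams. I will divide each count by that session's minutes, keeping front, rear and magazine apart, and compare each animal with itself on vehicle. Each drug needs its own vehicle sessions, because baseline breakpoint can drift between experiments by as much as a drug moves it.

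What will I do with the answer? If activity drops while breakpoint holds, I will call the drug active and propose a longer injection delay before any dose increase. If breakpoint changes and activity shifts only at the front, where the animals respond, I will lean towards altered task engagement. If every zone falls, I will suspect general motor suppression and will not credit a lower breakpoint to motivation alone.

I should also request a second drug acting at the same receptor to check my reading. If we use touchscreens, I will avoid planning around lever effect sizes, which are often larger.

The evidence behind all this is narrow, and the training explanation has not been tested directly. Another dose or delay could spare rear activity, and less movement does not prove action in the brain. With brief training, harder responses or another drug class, I would pilot both kinds of measure afresh.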